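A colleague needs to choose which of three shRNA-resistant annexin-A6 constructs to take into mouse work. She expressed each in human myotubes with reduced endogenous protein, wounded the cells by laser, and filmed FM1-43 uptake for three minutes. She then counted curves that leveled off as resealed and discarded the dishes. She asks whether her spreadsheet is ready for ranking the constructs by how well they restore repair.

These curves arise as dye enters through a wound and stains internal membranes until the hole closes. Partial depletion probably leaves different amounts of annexin in different cells, and about half the traces may creep upward or plateau too high to classify. Counting every plateau as success could make a weak construct look effective.

Before ranking, she should repeat the experiment on gridded glass, including scrambled and knockdown-only controls. The shRNA should go in about eight hours after differentiation starts, since earlier depletion can block fusion. She should photograph and number the targets, wound them in 2 mM calcium, record the dye, and revisit every position after one hour. The loss fraction is missing wounded cells divided by all wounded cells. The best candidate brings this fraction closest to the scrambled value across independent experiments.

This endpoint has had mixed success elsewhere, so she should verify that attached cells are alive and that obvious dye failures tend to disappear. Unwounded neighbors must also stay put with every construct, or her ranking may reflect adhesion.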